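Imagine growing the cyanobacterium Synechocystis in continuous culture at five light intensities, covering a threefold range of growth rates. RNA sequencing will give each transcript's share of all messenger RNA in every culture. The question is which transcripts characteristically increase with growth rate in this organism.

Fit ln(share) against growth rate separately in several independent datasets covering many conditions, then compare. The reason is that each fitted slope equals a common response, plus any environment-specific response, plus error. One dataset supplies only the sum, so it cannot isolate the common part.

Protein slopes in E. coli and B. subtilis often disagree between datasets, even in sign. That isn't established for cyanobacterial transcripts, so your comparison is the check. Report conflicting slopes individually, label any consensus a weighted average of them, and leave increases seen only once unconfirmed.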